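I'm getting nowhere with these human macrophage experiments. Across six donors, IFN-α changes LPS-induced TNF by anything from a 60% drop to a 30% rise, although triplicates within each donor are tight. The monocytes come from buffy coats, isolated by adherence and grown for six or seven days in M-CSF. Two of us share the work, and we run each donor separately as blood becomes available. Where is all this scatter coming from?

Real donor variation is likely part of it, but each donor is also a separate day and preparation, so you can't yet tell them apart. Tight triplicates only vouch for pipetting within a plate. I'd work through these causes in order.

1. The cultures differ. Adherence gives variable monocyte yields and lymphocyte carryover, and IFN-α can encourage contaminating NK cells to make IFN-γ, which boosts TNF. Use CD14 beads, fix the culture length and replate at a counted density.
2. Your timing or reagents differ. Interferon can prime or suppress depending on exposure, so agree on one interval and share single-use aliquots and one serum lot. Use a submaximal LPS dose, often around 1 ng/ml.
3. The blood differs. Overnight storage changes monocytes, so keep the time from donation consistent.

First plot your six results against operator, culture length, buffy coat age and LPS-only TNF. Then split the next buffy coat and process it independently, since disagreement points to handling.

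The deciding test is to freeze monocytes from several donors and run them together twice, checking MX1 with and without interferon to catch preactivated or unresponsive cells. If the spread shrinks, it was technical. If donors keep their rank, it's biological, and I'd analyse paired log ratios across ten or more donors.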